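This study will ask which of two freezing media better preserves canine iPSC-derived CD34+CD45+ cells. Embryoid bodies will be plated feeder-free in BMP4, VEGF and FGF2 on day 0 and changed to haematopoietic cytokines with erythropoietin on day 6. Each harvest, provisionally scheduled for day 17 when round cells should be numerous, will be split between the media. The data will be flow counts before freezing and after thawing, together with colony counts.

The harvest will be moved to day 7. Under this protocol, CD34+CD45+ cells occur mainly on days 6–7 and are undetectable by day 9, whereas the accumulating round cells become almost entirely erythroid. Freezing on day 17 would risk comparing the media on samples that lack the target cells.

Recovery will be calculated as viable double-positive cells after thawing divided by the number frozen, and compared between media within each harvest. Samples at background before freezing cannot give a recovery estimate. Additional cells will come from additional wells.

The earlier date does not ensure success. It provides colony-forming cells, but is not shown to give more colonies than later collection. The window is apparently known for only one line, and other lines can yield fewer cells.

A pilot will therefore count viable double-positive cells, floating and adherent, in replicate wells daily on days 5–9 and on day 17, with canine-reactive antibodies, a viability dye and isotype controls. Persistent background readings will prompt checks of staining and CD34 induction. Freezing will proceed on day 7 unless the pilot supports another day.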